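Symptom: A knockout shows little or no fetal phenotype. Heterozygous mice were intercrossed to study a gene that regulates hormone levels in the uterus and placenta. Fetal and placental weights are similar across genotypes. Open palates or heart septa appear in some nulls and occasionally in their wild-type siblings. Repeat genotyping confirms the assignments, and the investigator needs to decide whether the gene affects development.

Possible cause: The entire litter is affected. Wild-type siblings share a mutant mother and mutant neighbors, and can themselves be delayed or malformed. Comparing siblings removes whatever they have in common.

Remedy: Repeat the collection with simultaneous wild-type × wild-type matings from the same colony, matching breeder age and parity. Score all fetuses blind, keeping the three intercross genotypes and the new controls as four groups.

For each age, fit cross, genotype, sex and litter size, with litter random. Subtract wild-type siblings from nulls for the genotype effect, and the new controls from wild-type siblings for the shared effect. Their sum is the total effect. Replication between crosses depends on the number of dams.

Interpretation: If the wild-type groups agree within a narrow confidence interval, sibling controls are adequate for that outcome. If they differ, review mating times and litter sizes, then report both. Defects concentrated in light fetuses may reflect delay, so look again near term. Support for this explanation comes from one gene on one background, so test it in your line.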